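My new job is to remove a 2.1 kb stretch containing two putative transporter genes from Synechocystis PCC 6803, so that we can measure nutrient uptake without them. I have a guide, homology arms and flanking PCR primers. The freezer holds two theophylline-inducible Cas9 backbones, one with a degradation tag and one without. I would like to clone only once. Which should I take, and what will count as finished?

The tagged backbone tempts me because it should be gentle on transformants. But the size of this deletion matters. In this organism, tagged Cas9 can fail on a deletion of about 2 kb that untagged Cas9 completes, probably because too little enzyme is present to edit all the chromosome copies. I could get lots of colonies and no mutant.

So I want untagged Cas9, and I'll make sure it sits behind Ptrc, the complete leader and riboswitch B. My repair template and weakly expressed guide go on the same RSF1010 plasmid.

I'll select without inducer, put fresh colonies directly on 0.25 mM theophylline, and run PCR on green, unbleached ones after 10–14 days. Even this construct can draw a blank at a given site, so I need to see the wild-type allele gone.

If lots of cells survive, I'll compare genotypes from induced and uninduced plates before blaming the guide. Cloning starts with the untagged backbone, and only clones lacking the wild-type band go into the uptake assay.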